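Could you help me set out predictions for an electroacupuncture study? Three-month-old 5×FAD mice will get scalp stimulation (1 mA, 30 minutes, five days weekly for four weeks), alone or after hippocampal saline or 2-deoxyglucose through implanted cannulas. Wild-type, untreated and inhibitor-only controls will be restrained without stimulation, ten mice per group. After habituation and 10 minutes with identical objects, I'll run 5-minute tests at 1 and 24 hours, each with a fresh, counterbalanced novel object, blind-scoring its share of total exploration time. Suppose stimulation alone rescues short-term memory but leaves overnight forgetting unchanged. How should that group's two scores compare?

The score measures preference for a new object over a remembered one, with 50% indicating no preference. A mouse that remembers well at one hour but forgets overnight should therefore move from a clear preference towards an even split.

One concern is that genotype, surgery, infusions or stimulation could change how much the mice move. However, a general change in activity scales exploration of both objects and largely cancels in the ratio. A mouse exploring for 30 and 15 seconds scores the same as one exploring for 10 and 5. Activity would have to fall enough to impair learning or leave only a few seconds to score, which is unlikely in three-month-old 5×FAD mice and would show in total exploration times. The comparison is also within the same uncannulated animals, so surgery and infusions cannot explain it.

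A second concern is that the one-hour test presents the familiar object again, giving extra learning before the overnight test. This could lift the 24-hour score somewhat. Yet it adds only a brief encounter with the less preferred object to ten minutes of training, and about 23 hours of forgetting still follow. To erase the decline, that encounter would have to produce a durable memory in mice assumed to retain their overnight deficit. Controls receive the same reminder, and the fresh novel object prevents the alternative from becoming familiar too.

The stimulation-only group should therefore score higher at one hour than at 24 hours. As rough illustrations, the one-hour score might be 65 to 70%, near wild-type and above untreated 5×FAD mice, while the 24-hour score falls to 50 to 55%, near the untreated mice. The later score is best described as retention after training plus one re-exposure.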